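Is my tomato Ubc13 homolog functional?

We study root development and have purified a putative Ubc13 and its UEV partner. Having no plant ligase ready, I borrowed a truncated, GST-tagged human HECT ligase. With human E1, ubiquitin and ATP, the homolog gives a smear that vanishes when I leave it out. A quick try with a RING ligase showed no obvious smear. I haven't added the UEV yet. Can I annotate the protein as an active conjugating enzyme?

Best answer: So far, you can say that conjugate formation requires your E2 preparation and that its catalytic role is untested. Leaving it out takes away both the protein and its chemistry. Truncated HUWE1 can smear with an E2 variant that has no catalytic cysteine, even when the no-E2 control is clean. Support for this is slim and may not extend to other HECT ligases, so test your own system.

1. Mix 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in buffer with magnesium for up to ten minutes at room temperature. Exclude ligase and UEV, which can deplete the thioester. Charged E2 runs about 8.5 kDa higher on a nonreducing gel, and the band collapses on reduction.

2. Mutate the catalytic cysteine to alanine, because serine can still take up ubiquitin. Purify this protein like the wild type, and check that it folds but does not charge.

3. Compare both forms at the same concentration with the HECT ligase, alongside tubes missing E1, E2, ligase or ATP. Blot reduced samples for ubiquitin. If space is tight, sacrifice a dropout before the mutant.

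4. Try both forms with a compatible RING ligase, which depends on the E2's own chemistry.

5. Run the ligase reactions with and without UEV. The partner generally enables K63 chains, although thin, unexplained evidence suggests that it can suppress smears in some combinations. Before calling your RING reaction negative, look for monoubiquitination and free chains, including di-ubiquitin near 17 kDa.

A thioester together with a cysteine-dependent smear supports transfer. If the mutant also smears, that assay is inconclusive, though the wild type could still be active. Try shorter incubations, less protein or full-length ligase, or purify the charged E2 and watch it discharge onto the HECT ligase without E1.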